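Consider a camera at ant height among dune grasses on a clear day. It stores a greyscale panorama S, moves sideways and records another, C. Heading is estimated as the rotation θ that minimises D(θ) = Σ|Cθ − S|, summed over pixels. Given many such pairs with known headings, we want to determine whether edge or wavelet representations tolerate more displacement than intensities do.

Let sky have intensity B and grass roughly g. Sky paired with sky contributes almost nothing, so

D(θ) ≈ N(θ)|B − g| + T(θ),

where N counts sky-terrain mismatches and T sums differences within terrain. When B is large, minimising D mostly means aligning silhouettes. A sideways step d shifts an object at range r by up to about d/r radians, so nearby silhouettes can drag the heading off.

Edges and wavelet details vanish on uniform regions. They therefore change two things together, extracting features and removing sky brightness.

To isolate the second change, mask the sky in S and C, set it to zero and retain all other intensities. The weight on N becomes g, which is smaller provided g < B/2. Verify that in your images. Report raw pixels too, but credit an encoding only if it tolerates more displacement than this baseline. At 1°/px, adjusted pixels can equal edges and pass wavelets, although the evidence is narrow.

Finally, distant, stable vegetation appears as fine detail, which downsampling erases. Compare 0.5, 1, 2 and 4°/px, expecting wavelet gains at the finest.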